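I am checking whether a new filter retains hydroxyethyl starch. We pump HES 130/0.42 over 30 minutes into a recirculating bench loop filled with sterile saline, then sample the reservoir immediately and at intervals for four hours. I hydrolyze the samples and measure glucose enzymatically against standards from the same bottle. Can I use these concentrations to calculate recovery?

Enzymatic measurement against bottle standards is the usual choice, and it reads low when the sampled starch has become more substituted than the calibrator. That happens in animals, largely before a half-hour infusion ends, probably through preferential cleavage and clearance of lightly substituted material. Your loop contains only saline, with nothing to digest the polymer, so go ahead as planned. Hydrolyze samples and standards identically and read concentrations from the standard curve. Multiply by loop volume, add the mass withdrawn in earlier samples, and divide by the mass delivered to obtain recovery.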